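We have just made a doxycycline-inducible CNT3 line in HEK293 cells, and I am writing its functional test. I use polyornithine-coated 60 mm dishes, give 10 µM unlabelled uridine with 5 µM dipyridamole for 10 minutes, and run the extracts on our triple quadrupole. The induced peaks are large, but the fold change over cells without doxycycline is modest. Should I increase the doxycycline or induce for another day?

You are combining dipyridamole with a readout that also detects the cells' own uridine. That combination can raise the uninduced signal severalfold while only about doubling the induced one, so a healthy line looks mediocre. Retention of endogenous uridine is a plausible cause, though it has not been established.

Leave induction alone for now. Split induced and uninduced dishes among your present condition, no inhibitor, and 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and spares ENT2. Use triplicates, with uridine-free blanks for every condition.

Equilibrate in 4 mL buffer for at least 20 minutes at 37 °C, then apply 2 mL warm uptake solution for 10 minutes. Wash four times with 4 mL ice-cold buffer, lyse in 1 mL methanol, and measure protein in parallel dishes.

Adopt the condition with the best induced/uninduced ratio, even if its peaks are smaller. I expect NBMPR to win, with no inhibitor close behind. Use the blanks to see whether dipyridamole raises native uridine, but do not subtract them, as that destabilises the ratio. Any other substrate needs its own comparison.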